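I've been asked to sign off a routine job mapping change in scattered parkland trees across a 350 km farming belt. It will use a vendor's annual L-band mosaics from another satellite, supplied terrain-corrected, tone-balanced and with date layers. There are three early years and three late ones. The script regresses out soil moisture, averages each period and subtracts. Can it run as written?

The script assumes that an assembled, finished product still responds to the environment as the original measurements did. But pieces from different days bring different offsets, and a supplier's processing can scramble the relationship needed to remove them.

Here, a strip that was damper early on could look like tree felling across a whole line of villages. I know of this problem in ALOS woodland mosaics, so for this vendor it is only a suspicion. I'll run a trial subtraction and see whether corrected change jumps at the date boundaries.

If it does, I'll take the approach used for ALOS, where stripes can follow soil moisture only faintly, probably partly because they have already been adjusted. I'll calculate annual percentage change for my nine early–late pairs, split the maps by path combination, and flag local outliers in overlapping windows three or four paths wide. Areas flagged in most windows will be masked from that pair, and each year weighted by the pairs it keeps. I'll sign off if the jumps fade and known fellings still show.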